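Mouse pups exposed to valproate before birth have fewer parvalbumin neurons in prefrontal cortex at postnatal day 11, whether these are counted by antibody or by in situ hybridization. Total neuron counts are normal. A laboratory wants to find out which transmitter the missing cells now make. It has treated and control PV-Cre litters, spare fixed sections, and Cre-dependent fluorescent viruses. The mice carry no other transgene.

Most people would first breed in a reporter allele, assuming that Cre vanished with parvalbumin. Those months may be unnecessary, because neurons that recently lost detectable marker transcript and protein can still contain Cre. Stain treated and control sections at the injection age for Cre protein alongside parvalbumin. Extra Cre-positive, parvalbumin-negative cells, with total Cre counts unchanged, indicate that the affected neurons remain accessible. Promptly inject a fast Cre-dependent vector, such as herpes simplex, and include marker-negative labeled cells when staining for transmitters. How long Cre persists is unknown, so check each injection age.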